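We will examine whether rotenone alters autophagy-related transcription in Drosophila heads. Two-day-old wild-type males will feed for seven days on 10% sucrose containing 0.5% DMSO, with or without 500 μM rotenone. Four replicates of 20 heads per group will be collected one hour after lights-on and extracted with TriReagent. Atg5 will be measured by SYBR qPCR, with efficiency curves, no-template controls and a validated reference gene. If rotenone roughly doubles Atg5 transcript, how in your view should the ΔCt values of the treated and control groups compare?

Let's write ΔCt as the Ct of Atg5 minus the Ct of the reference gene. With efficiency near 100%, twice the starting template reaches threshold one cycle earlier. The validated reference corrects for RNA input, so that cycle carries straight through to ΔCt.

Now we ask whether a week of DMSO could distort this. It might nudge stress-related transcription, but both groups get 0.5%, so a shared baseline shift drops out of the comparison. To hide the response, the solvent would need to drive Atg5 near its ceiling or interact strongly with rotenone, which is unlikely at this commonly used concentration. The sucrose-only diet and collection time are also matched. Rotenone-fed flies may eat less, which could affect why Atg5 rises, but would not change how a doubling reads out.

We should also consider genomic DNA, because TriReagent can carry some over and no-template controls won't detect it. If it contributed as much signal as the control Atg5 cDNA, a true doubling would look like 1.5-fold, or about 0.6 cycles. At a few percent of the signal, which is more plausible after a clean phase separation, it would barely move the result. DNase treatment or intron-spanning primers, with a no-reverse-transcriptase control, cover this easily.

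So we expect the treated group's ΔCt to be about one cycle lower than the control's. If controls sit at 6, for example, treated heads should sit near 5, giving a ΔΔCt of about −1 and a relative expression of about 2. At 90% efficiency the gap would be roughly 1.1 cycles, which leaves the reading unchanged.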